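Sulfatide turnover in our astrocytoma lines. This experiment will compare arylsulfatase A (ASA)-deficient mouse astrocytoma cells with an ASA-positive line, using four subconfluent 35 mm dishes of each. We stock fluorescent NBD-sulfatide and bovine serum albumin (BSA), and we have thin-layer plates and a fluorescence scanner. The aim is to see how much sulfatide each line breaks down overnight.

1. Per dish, dissolve 5 nmol NBD-sulfatide in 1.5 µL methanol, mix with 1.5 µL FuGENE HD, and add to the medium. The deficient cells acquire three to four times as much label this way as with BSA.
2. Load for 6 hours at 37 °C, wash away free label, and chase in fresh medium for 18 hours.
3. Save that medium and extract the cells separately. In human fibroblasts the medium gives much stronger product signals, so discarding it risks your best sample.
4. Capture its lipids on a conditioned C18 column, wash with 4 × 1 mL of 4 mM hydrochloric acid, and elute with 6 mL chloroform/methanol (1:1).
5. Concentrate both extracts and run them beside standards in chloroform/methanol/acetic acid (190:9:1). Scan at 473 nm excitation and 537 nm emission.
6. Compare galactosylceramide between the lines, since fatty acid alone does not prove ASA activity.
7. If most products prove to be in the medium, use it alone in later runs. If the cells retain a substantial share, keep analyzing both.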